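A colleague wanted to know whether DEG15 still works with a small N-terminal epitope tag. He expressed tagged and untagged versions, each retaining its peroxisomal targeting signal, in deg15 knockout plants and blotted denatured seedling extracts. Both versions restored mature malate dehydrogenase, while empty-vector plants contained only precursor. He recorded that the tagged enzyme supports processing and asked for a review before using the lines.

His conclusion is sound. The question for a reviewer is where the cleavage happened. When purified DEG15 is mixed with malate dehydrogenase precursor in a tube, a mature band is weak evidence, because the susceptible junction is also cut by unrelated proteases and by DEG15 in its general protease mode. A claim based on that kind of experiment needs processing of both thiolase and citrate synthase precursors.

These constructs were expressed in knockout plants. Maturation of malate dehydrogenase there depends on DEG15, and his empty-vector lane confirms that the other plant proteases do not substitute for it. The untagged construct supplies the positive control. There is no reason to send him away to run translated substrates or casein digests.

He should finish the usual analysis by measuring the mature band as a fraction of total malate dehydrogenase signal and comparing independent tagged and untagged lines. He can report that the tagged protein restores malate dehydrogenase processing in plants, and go ahead with the work he planned for these lines.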